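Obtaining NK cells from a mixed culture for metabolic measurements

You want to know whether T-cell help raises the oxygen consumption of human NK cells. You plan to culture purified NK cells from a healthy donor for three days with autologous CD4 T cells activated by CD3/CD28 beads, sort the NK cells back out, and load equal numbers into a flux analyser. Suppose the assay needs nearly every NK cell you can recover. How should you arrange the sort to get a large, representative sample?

Likely source of trouble: The standard CD3−CD56+ sort sends real NK cells to waste. During contact with activated CD4 T cells, a fraction of NK cells acquire surface CD3 from the T cells, and many stain dimly for CD4. Expect CD3 exclusion to cost roughly 5–40% of the NK cells. Your oxygen measurements would then compare a selected part of the co-cultured population with essentially the whole control population. Loading equal cell numbers does not correct that selection.

Remedy: Mark the NK cells before they meet the T cells, and sort on the mark.

1. Stain the purified NK cells with 5 µM CFSE for 10 minutes at room temperature, then wash.
2. Add them to the unlabelled, activated T cells. Keep some of the labelled batch in NK-only wells as controls.
3. At harvest, stain for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark, and include a viability dye.
4. Gate on live, CFSE-positive singlets. Make the gate wide enough to include NK cells that have diluted the dye by dividing.
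5. Record CD3, but do not exclude on it. Keep CD4 out of any exclusion channel too.
6. Sort the NK-only controls in the same way, so that both samples have the same handling.

If the cultures are already running unlabelled: Identify NK cells with several positive markers together, such as CD56, CD16, NKp46 and NKG2D. For bulk recovery, CD56 magnetic beads give functional NK cells. Measure the purity of that fraction, because some T cells also express CD56. Whether magnetic CD3 depletion loses the NK cells that carry CD3 is unsettled, so do not rely on it to rescue the yield.

For the experiment you are planning, label on day zero, collect all live CFSE-positive singlets on day three, and load the analyser from that population.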